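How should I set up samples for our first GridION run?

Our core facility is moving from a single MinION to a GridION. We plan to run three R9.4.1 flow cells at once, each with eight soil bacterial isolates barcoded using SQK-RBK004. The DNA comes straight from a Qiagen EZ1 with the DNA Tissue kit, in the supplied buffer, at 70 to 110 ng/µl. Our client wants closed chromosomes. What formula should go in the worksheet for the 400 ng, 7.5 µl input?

Use extract volume = MIN(2, 400/concentration), with volume in µl and concentration in ng/µl. For all your samples, that gives 2 µl of extract, topped up with 5.5 µl of nuclease-free water.

The ceiling is there because more than 2 µl of EZ1 eluate reportedly inhibits rapid library preparation, possibly through sodium azide. This happens in the tube, before any sequencer is involved, so it matters equally on a GridION and a MinION. Simply dividing 400 by your concentrations would put about 3.6 to 5.7 µl into each reaction.

You will be supplying 140 to 220 ng. Around 125 ng can close a bacterial chromosome, so proceed without purifying the extracts. Have the worksheet flag future samples far below that mass. Those can be transferred into water with 1× AMPure beads, remeasured and used at up to 7.5 µl.

Run until each barcode reaches at least 50× coverage. The exact ceiling is poorly documented, so before making it facility policy, use spare barcodes for several volumes of one eluate and a bead-cleaned portion.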